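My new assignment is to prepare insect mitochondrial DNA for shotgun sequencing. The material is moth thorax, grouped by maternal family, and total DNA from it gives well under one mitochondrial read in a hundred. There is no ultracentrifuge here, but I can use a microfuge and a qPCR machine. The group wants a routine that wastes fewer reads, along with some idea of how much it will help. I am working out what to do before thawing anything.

My instinct is to drop the nuclei at 1,000 × g and call the next pellet mitochondria. With this tissue, though, so much nuclear DNA remains afloat that a 6,000 × g pellet is no improvement on the starting material. It may even be severalfold poorer, although that is much less certain. I should treat that spin as a way of throwing nuclear material out. Jumping straight to top speed would probably just pack the same material into my product.

I'll begin with three thoraces from one family, Dounced cold in 1 mL of 10 mM Tris-HCl, pH 7.8, containing 0.32 M sucrose and 1 mM EDTA. After holding back a sample, I'll do three spins of 10 minutes each at 4 °C. The first, at 1,000 × g, gets rid of cuticle. Its supernatant goes into the second, provisionally at 6,000 × g. The supernatant from the second is the thing I must not pour away, because it goes to 13,000 × g to give the pellet I extract for sequencing.

Those speeds have little support across species, so the second needs calibrating. I'll run portions of one cleared homogenate at 2,000, 4,000, 6,000 and 8,000 × g and finish them all at 13,000 × g. I expect weak separation at the low end and lost mitochondria at the high end. A further portion with no second spin would show me what the step buys.

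Then I'll amplify a mitochondrial target and a single-copy nuclear target from the second and third pellets and the held-back sample. Subtracting mitochondrial Ct from nuclear Ct gives ΔCt, and E = 2^(ΔCt of fraction − ΔCt of held-back sample). The highest final E with enough DNA for a library wins.

For a starting read fraction p, my forecast is Ep/(1 − p + Ep), subject to a pilot run. I'll warn everyone that even success may leave about three quarters of the reads non-mitochondrial.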